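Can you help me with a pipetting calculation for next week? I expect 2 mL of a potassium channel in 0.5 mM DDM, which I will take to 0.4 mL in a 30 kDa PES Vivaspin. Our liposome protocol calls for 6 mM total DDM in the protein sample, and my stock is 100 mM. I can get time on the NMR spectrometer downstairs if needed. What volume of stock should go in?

Most people would note that DDM micelles are heavier than 30 kDa, assume they all stay behind, and write down 2.5 mM. Retention is only partial, however. In protein-free buffer, expect roughly 1.5 mM from your spin. Cutoff is a poor predictor, and both the device and the starting concentration matter.

If a 50 kDa PES Vivaspin retains your channel, switch to it, since 0.5 mM DDM passes it freely. Otherwise, keep the 30 kDa unit.

In your chosen device, concentrate buffer fivefold at the temperature you will use. Run proton NMR on feed and retentate with 1 mM DSS, compare the one-proton peak at 5.34 ppm with DSS on a per-proton basis, and correct for dilution.

Multiply the retentate concentration by 400 µL and add bound detergent, usually under 2 g per gram of protein, converted to nanomoles. Check that total once on the actual channel sample, as protein or lipid may alter retention.

Your target corresponds to 2,400 nmol in 400 µL, so add (2,400 − nanomoles present) / 94 microlitres of stock.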